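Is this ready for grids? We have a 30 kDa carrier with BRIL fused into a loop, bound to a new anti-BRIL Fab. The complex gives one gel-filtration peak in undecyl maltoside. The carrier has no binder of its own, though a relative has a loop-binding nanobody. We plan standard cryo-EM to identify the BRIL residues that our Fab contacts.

Best answer: You are aligning on a marker joined to a small protein, and any give in that join blurs the protein. Bending probably explains why BRIL fusions can leave carriers poorly resolved. For a carrier structure, I'd consider grafting the relative's loop with its supporting residues and enlarging the nanobody with NabFab.

Your question, however, lies entirely on the marker's side of the join. The Fab and the BRIL surface it grips move together, so a swinging carrier won't change which residues touch. A graft would remove the very interface you want. Freeze the sample as planned, refine on BRIL and the Fab, and read off the contacts.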